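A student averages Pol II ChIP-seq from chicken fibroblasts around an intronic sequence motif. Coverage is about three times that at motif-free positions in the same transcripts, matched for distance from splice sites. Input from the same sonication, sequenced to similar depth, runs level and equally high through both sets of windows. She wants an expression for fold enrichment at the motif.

Let a be the amount of DNA that a set of sites releases into the extract, and let e be the efficiency with which immunoprecipitation captures it. Expected ChIP counts are C = kae, and expected input counts are I = ma, where k and m depend on library size.

Writing t for test and c for control gives Ct/Cc = (a_t/a_c)(e_t/e_c). The raw ratio therefore misleads when the sites release unequal amounts of DNA, as can happen at accessible CTCF sites. Because It/Ic = a_t/a_c, the general expression for relative capture is R = (Ct/It)/(Cc/Ic).

Here, however, well-matched input is level and equal across both sets. Thus It/Ic = 1, and the expression reduces to R = Ct/Cc. The ordinary comparison is correct, and the student can plot her existing profiles and report roughly threefold ChIP enrichment.

Nothing in this derivation identifies what the antibody captured. As with any ChIP, a claim of occupancy needs a specificity control or independent assay, and a claim of pausing needs a matching sense-strand peak in nascent transcription.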